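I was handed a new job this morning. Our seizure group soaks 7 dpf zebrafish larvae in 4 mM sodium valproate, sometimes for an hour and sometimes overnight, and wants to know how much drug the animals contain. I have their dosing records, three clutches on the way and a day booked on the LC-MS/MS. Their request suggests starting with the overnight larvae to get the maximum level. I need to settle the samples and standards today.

Above all, I must sample early as well as late, because overnight may be nowhere near the maximum. A simple rise to a plateau assumes fixed uptake and elimination constants. These larvae have working livers and kidneys, and neither constant need hold.

I should plan for roughly 1 : 3 : 1 at 5 min, 1 h and 18 h, at only 1–3% of the bath. That means perhaps 100 µM at an hour and 30 µM by morning.

I will collect at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, pooling at least six larvae, on three days. Standards in larval matrix will cover tissue levels of 4–400 µM, adjusted for extraction dilution. Clinging bath could equal my signal, so I need consistent 15-second washes in 1% bovine serum albumin and a dip-and-wash control.

Results differ between laboratories, so my first run must test this pattern. If levels fall, I will check the final bath concentration, pH, larval health and metabolites before naming a cause. I will fit a plateau only if I see one.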